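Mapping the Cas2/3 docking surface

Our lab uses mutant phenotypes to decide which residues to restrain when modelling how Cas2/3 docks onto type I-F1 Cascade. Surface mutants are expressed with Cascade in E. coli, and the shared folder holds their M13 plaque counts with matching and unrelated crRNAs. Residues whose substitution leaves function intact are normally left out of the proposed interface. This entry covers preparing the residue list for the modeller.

The phenotypes all come from M13, which type I-F1 Cascade can suppress without recruiting Cas2/3. A mutant that never docks could look normal, wrongly removing a real contact from the model.

1. Test the matching crRNA by itself, with Cas2/3, with Cascade and with both. Unrelated crRNAs cannot separate binding from degradation, and the precedent rests on one system. If Cascade alone protects fully, mark every residue as unclassified.

2. Rescore by transforming multicopy target and non-target plasmids, because efficient plasmid interference needs Cas2/3. Use a PAM and a complete spacer match, as distal mismatches can prevent cleavage.

3. Plate dilutions under induction and selection for all plasmids. Take non-target over target colonies per microgram, with at least three independent repeats to reveal scatter.

4. Place each mutant between Cascade alone and wild type, once those are clearly separated. Cascade interferes appreciably by itself, so treat its level as no Cas2/3 function.

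5. Check defective mutants as purified proteins before listing them, since colony counts are indirect and lost function need not mean lost docking.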